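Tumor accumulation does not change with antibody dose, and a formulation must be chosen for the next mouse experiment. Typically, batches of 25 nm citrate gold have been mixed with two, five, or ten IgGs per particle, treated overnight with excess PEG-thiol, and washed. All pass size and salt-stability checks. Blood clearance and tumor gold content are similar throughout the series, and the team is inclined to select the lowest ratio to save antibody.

Postpone the choice until the actual loadings are known. The batches may all be essentially PEG-only gold. Antibody held by adsorption alone can drop below detection during an overnight thiol backfill and washing, including antibody applied beforehand at low coverage. Competition from thiol is the suspected reason. Stability checks will miss this, and a flat response then says nothing about the best density.

To correct the problem, rebuild the series with a sulfur-bearing linker, allowing for a loss of about half the input.

1. Modify the IgG overnight at 4 °C with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (2.5:1 linker to protein) in pH 8.6 HEPES-buffered saline. The repair depends chiefly on this step.
2. Combine it with uncoated gold for two hours at 4 °C. Vary the input up to roughly ten per particle, rejecting ratios that aggregate.
3. Incubate overnight at 4 °C in excess 5 kDa methoxy-PEG-thiol, then spin and wash.
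4. Repeat the original recipe in parallel. This failure is not seen in every laboratory, so confirm the diagnosis, testing supernatants from both sides of the backfill if necessary.
5. Determine washed particle concentration from A₄₅₀, taking ε as 1.1 × 10⁹ M⁻¹ cm⁻¹.
6. Treat with DTT, heat with SDS (95 °C, 15 minutes), and sediment the gold. Resolve the extract by SDS-PAGE with a fluorescent stain and both free and PEGylated IgG standards. Five IgGs per particle supply about 1.2 µg per 10¹² particles, so load more of the sparser batches.
7. Compute loading as (protein mass / protein molar mass) / moles of particles. Record blank lanes as below the limit set by the lowest visible standard.

Advance only batches with measured antibody that outperform PEG-only particles on cells. Compare tumor uptake against measured loading, and measure clearance again, because retained IgG may shorten circulation.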